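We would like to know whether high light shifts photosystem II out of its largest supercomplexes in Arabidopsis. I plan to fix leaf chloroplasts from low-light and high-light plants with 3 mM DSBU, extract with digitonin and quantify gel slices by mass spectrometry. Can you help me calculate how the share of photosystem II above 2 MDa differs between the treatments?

Fix the extraction first, or your shares will describe a depleted sample. Raising DSBU before solubilization progressively lowers digitonin recovery, while adding it afterward doesn't. Use 1 mM DSBU, then 1% SDS. Although usually shunned, SDS gives more protein and cross-links at 2–9 MDa than mild detergents, a tentative ranking worth checking on spare chloroplasts.

SDS may also slow ordinary complexes, so position alone cannot identify a supercomplex. Process both treatments this way, divide photosystem II signal above an apparent 2 MDa by its whole-lane signal, and compare those fractions.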